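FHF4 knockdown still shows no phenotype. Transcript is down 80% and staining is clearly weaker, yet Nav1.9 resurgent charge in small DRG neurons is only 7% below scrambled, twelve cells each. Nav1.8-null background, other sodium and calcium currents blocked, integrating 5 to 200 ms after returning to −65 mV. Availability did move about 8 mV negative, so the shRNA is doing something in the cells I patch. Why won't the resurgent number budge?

Most likely your integral is mostly measuring something else. Nav1.9 resurgent current peaks about 2 ms after repolarization and is largely gone by 25 ms. Your window misses that peak and mainly collects a slowly growing current that needs no FHF and is probably window current.

1. Check for this first in your existing sweeps. Normalize to peak current and overlay the groups from the moment of repolarization. Look for an early hump in scrambled cells that shrinks after knockdown, checking each cell, since timing may differ in neurons and many lack it. Take the peak in a fixed window from when the tail clears (about 4 ms, earlier if possible) until just before the slow current develops. Report the late current separately, as subtracting it underestimates resurgence. Next time, add returns from −80 to −100 mV, where the hump is larger and the tail clears faster.

2. If the hump is intact, FHF2A may be supplying the block. Knock down FHF2 alone and together with FHF4.

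3. Enough FHF4A may remain. Only A isoforms carry the blocking N terminus, and total transcript also counts FHF4B. Check with isoform-specific qPCR, and retarget the shRNA if needed.

Record at a fixed time after break-in, especially with fluoride in the pipette, because Nav1.9 gating drifts negative enough to mimic your 8 mV shift. Check the confidence interval too, since twelve cells can hide a moderate effect.

If the components won't separate, compare Nav1.9 with and without FHF4A in HEK293 cells to find a measure that distinguishes them, then apply it to your neurons.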